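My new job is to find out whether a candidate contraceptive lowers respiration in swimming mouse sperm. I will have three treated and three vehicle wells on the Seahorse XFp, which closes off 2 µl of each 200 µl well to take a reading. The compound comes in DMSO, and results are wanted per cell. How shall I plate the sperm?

Nothing will hold these cells near the sensor. When a measurement captures only a sliver of a suspension, its strength depends on concentration, however impressive the total in the vessel.

If I borrow the attached-cell load of one million, I will be measuring 10,000 sperm. With so faint a baseline, real inhibition could disappear into noise, and I might discard a useful compound.

I will therefore put about 8 × 10⁶ sperm in each uncoated well. That sounds suffocating, but free mouse sperm give stable rates at this density, since mixing replenishes oxygen between readings. I'll program two minutes to mix, one to wait and three to measure, and check that oxygen rebounds and the vehicle wells don't drift. At the end I'll mix and count 10 µl from every well, then divide each rate by the sperm in 2 µl, which should be near 80,000.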